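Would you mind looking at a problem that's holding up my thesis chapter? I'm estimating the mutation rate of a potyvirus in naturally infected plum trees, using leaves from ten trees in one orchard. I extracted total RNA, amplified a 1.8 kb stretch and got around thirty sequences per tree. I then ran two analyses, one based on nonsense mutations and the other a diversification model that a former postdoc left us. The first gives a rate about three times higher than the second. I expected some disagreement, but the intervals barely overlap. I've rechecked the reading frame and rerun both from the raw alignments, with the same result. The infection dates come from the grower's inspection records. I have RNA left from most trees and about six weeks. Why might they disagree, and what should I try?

My best bet is that amplification errors inflate the nonsense estimate, while selection pulls the model's estimate down. Threefold is a modest gap for these methods, so your chapter is quite salvageable. I'd consider these causes, in order:

1. Some stops arose in the tube. Reverse transcriptase makes roughly one error per 10,000 to 100,000 bases, comparable to the virus, and cloning preserves PCR errors too. The nonsense method treats them all as one generation's mutations, whereas the model spreads them over many. Measure this background and subtract it.

2. The model assumes neutrality or too many generations. Purifying selection, bottlenecks and winter dormancy all reduce accumulated diversity. Rerun it on synonymous sites with a plausible range of generations per year. Inspection dates lag behind infection, but moving them earlier should widen your gap.

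3. The calculations are scaled differently. Divide stops by the number of possible single-base changes that create one, summed over all sequences, then multiply by three for a per-site rate. Applying that factor twice, or omitting it from the model, would produce your discrepancy. Check that both rates use the same unit of replication.

4. A few stops dominate. With thirty sequences, identical stops in one tree are probably copies of one mutation, made either in the PCR or in the plant, where intact genomes may keep defective ones going. Count them once, keep every sequence in the denominator and report the uncollapsed rate too. If the same stop appears in many trees, suspect a hotspot or artifact and analyse that site separately. Use exact Poisson intervals and drop each tree in turn.

Start with the scaling and counts, which take an afternoon, then give the postdoc's code simulated data with a known rate. Meanwhile, put an in vitro transcript of one clone through your original protocol at a similar copy number. Sequence about 100 clones and count all substitutions, since stops will be too rare. This slightly overstates the background because transcription adds errors.

If the background approaches the frequency of singleton mutations in your trees, repeat three or four trees with a high-fidelity reverse transcriptase and limiting-dilution PCR, sequencing the products directly. If time runs short, report both estimates, treating the nonsense rate as an upper bound.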